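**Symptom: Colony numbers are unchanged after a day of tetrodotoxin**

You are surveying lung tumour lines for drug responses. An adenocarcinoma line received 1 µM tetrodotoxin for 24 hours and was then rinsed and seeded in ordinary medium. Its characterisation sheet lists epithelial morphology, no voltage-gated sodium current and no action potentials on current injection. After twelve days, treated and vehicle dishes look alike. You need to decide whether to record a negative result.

A negative result is the expected one. Treating and then rinsing can mislead when cells fire action potentials, as neuroendocrine lung cancer cells do. Such cells may adjust to being silenced and become overactive once the drug is gone. This line has no sodium current for the drug to block and does not fire, so there is no lost activity to compensate for. Complete the routine checks and accept the result.

1. Confirm the treatment. Check the stock's storage history, the dilution and the vehicle match. Activity of the same batch in a sensitive preparation shows that the drug was sound.
2. Review seeding. Both groups should have received the same number of viable single cells, since clumps distort colony counts.
3. Inspect the vehicle dishes. Colonies should be separate and about as numerous as usual for this line. Repeat at a lower density if they have merged.
4. Fix the dishes, stain with crystal violet and count with the labels hidden. Use one threshold throughout, conventionally at least 50 cells per colony.
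5. Calculate plating efficiency as colonies divided by cells seeded. Divide the treated efficiency by the vehicle efficiency to obtain the surviving fraction.
6. Summarise across independent experiments. Average replicate dishes within each run first, then calculate a confidence interval across runs. A narrow interval around one supports no meaningful effect, whereas a wide one calls for more repeats.
7. Record the outcome with its conditions. If the checks pass, state that 24 hours of 1 µM tetrodotoxin had no detectable effect on subsequent colony formation in this non-excitable line.

You do not need a recovery time course or a redesigned assay to make that statement. The line may also serve as a useful negative control when your survey reaches cells that do fire.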